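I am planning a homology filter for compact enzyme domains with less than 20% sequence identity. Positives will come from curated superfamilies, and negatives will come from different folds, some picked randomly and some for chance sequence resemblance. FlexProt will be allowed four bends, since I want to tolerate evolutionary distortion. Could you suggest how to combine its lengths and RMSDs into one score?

A FlexProt alignment arises by finding fragments that fit well and chaining them, with each piece given its own rotation and translation. Its RMSD describes what remains after those separate movements. They forgive distortion in your positives, but they also remove much of the mismatch in your negatives. For distant domains, the outcome is weaker discrimination than rigid RMSD provides, even at four bends.

Use FlexProt only to decide which residues correspond. For every pair, gather the N matched Cα positions from each deposited structure and calculate RMSD after a single Kabsch superposition of the entire set.

Your combined score is this RMSD minus mN, so that longer alignments earn credit and smaller scores suggest kinship. Search for the m and threshold that screen out the most random negatives while passing at least nine in ten positives.

Keep some superfamilies out of that search and evaluate on them with the sequence-similar negatives, examining lost positives for hinges. Put the score based on unbent coordinates into your filter.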